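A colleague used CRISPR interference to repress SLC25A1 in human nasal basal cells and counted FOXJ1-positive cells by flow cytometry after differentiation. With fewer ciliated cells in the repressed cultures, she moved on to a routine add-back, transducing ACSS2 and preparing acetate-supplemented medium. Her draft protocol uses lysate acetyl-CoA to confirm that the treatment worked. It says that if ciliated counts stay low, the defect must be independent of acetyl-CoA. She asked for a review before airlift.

That decision rule needs to change. When airway basal cells cannot export citrate, ACSS2 plus acetate is likely to push ciliation lower still, even though the enzyme raises acetyl-CoA. She could therefore discard a correct hypothesis. ACLY and ACSS2 probably serve different pools, which a lysate mixes together. I recommend these revisions.

1. Make citrate the main add-back. Check SLC13A5, which is normally scarce in airway basal cells, and express it so that citrate can enter. Run transporter-bearing cells with and without citrate, and verify a rise inside the cells. Expect incomplete recovery with the combination and none from the transporter alone.

2. Return wild-type SLC25A1 from a construct the guide does not target. Compare it with transport-dead R282H at a similar protein level. Recovery with only the wild type implicates transport.

3. Keep the ACSS2 cells to ask whether the source matters. Test enzyme alone, acetate alone, both and neither, under both targeting and control guides. This can expose damage from the bypass itself.

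4. Find out how much acetate the base medium holds. At around 1.8 mM, a further 2 mM may add no acetyl-CoA, so her unsupplemented wells could already be saturated.

5. Define success by chromatin and fate. Assay accessibility and H3K27 acetylation at the FOXJ1 promoter about two days after airlift. At three weeks, pair the flow counts with ciliated area and FOXJ1 mRNA, and count goblet cells to catch a general differentiation block.

If citrate helps and ACLY repression reproduces the defect, failure of acetate supports dependence on the citrate route. It would not prove separate pools, because excess ACSS2 might be harmful in its own right. Acetate does restore histone acetylation in some other ACLY-deficient cells, so she should confine her conclusion to this cell type and outcome.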